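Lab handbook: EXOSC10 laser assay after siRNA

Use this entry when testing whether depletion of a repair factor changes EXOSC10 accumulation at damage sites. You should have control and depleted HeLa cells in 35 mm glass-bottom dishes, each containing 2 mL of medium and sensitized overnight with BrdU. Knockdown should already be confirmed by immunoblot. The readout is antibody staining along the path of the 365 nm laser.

1. Add 2 µL of 40 µM actinomycin D to each dish one hour before its laser slot. Otherwise EXOSC10 stays largely nucleolar and real stripes get missed.
2. Hold the concentration at 40 nM, including in replacement medium. This mainly inhibits polymerase I, whereas doses that reach polymerase II compromise recruitment.
3. Irradiate, fix after 30 minutes and co-stain for γH2AX to locate the damage.
4. Inspect drug-only dishes for equal nucleolar release and background γH2AX, since either could skew scoring. Stripe one drug-free dish to see what pretreatment changes.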